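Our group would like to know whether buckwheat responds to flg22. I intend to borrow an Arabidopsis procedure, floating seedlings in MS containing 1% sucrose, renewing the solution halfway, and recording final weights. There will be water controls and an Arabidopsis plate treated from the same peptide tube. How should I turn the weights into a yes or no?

A quick "no" could blame buckwheat for a response that the culture conditions concealed. This happens in breadseed poppy, where most responsive cultivars look unaffected in renewed sucrose medium, yet finish about a quarter lighter than controls in sucrose-free medium left alone. Your Arabidopsis plate can confirm only that the peptide is active.

Whether buckwheat shares the problem is unknown, so compare both protocols. Divide one batch of seedlings between your planned procedure and liquid MS with neither sucrose nor renewal. Make both changes in that second arm, since the one responsible in poppy has not been identified. Keep MS strength equal, and give each arm its own water control.

The poppy settings offer a starting point: 5 µM flg22 for 5–7 days, with at least eight seedlings per treatment. Divide mean treated weight by mean control weight within each arm, and repeat independently.

Answer yes if either protocol gives reproducible inhibition, and adopt that protocol. If neither does, withhold the verdict and try a reactive oxygen assay next.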